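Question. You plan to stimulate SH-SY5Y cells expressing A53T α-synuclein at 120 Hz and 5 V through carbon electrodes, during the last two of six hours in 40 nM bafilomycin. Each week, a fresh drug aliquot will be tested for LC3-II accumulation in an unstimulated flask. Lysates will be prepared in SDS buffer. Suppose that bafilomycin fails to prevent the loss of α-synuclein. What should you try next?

Model answer. Spoiled drug is the usual suspect, but the weekly test would catch an inactive aliquot.

What that test leaves open is whether inhibition persists once a second treatment is applied. Evidence that something blocks a pathway covers only the conditions in which it was gathered. Elsewhere, an effect that survives the inhibitor may mean either another pathway or an ineffective block.

The flask receives no current, whereas the decisive dishes do. Moving straight on to the proteasome could therefore mean abandoning autophagy without ever having excluded it.

Electrical stimulation can largely abolish the signs of a bafilomycin block in this line, although the evidence comes from one laboratory and the mechanism is unknown. The next experiment should test the inhibitor with the current on. Using the A53T cells, cross vehicle or drug with sham or stimulation, harvest immediately afterwards, and blot LC3-II against a loading control. If stimulation removes much of the drug's effect, measure viability and lysosomal pH, then try lysosomal protease inhibitors or ATG7 depletion. Each substitute also needs validating under stimulation before continued α-synuclein loss can count against autophagy.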